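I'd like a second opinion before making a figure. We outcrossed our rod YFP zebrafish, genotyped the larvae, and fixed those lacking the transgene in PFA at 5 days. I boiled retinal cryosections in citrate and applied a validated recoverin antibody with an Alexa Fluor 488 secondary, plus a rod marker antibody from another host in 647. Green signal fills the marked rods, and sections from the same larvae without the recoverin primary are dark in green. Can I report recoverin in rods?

Yes, you can. Green rods become ambiguous when the tissue contains YFP, which can outlast citrate boiling and be mistaken for Alexa Fluor 488. Your sections come from larvae that did not inherit the transgene, so they contain no YFP, and the ordinary reading of the stain applies. The dark control agrees with the genotyping and also argues against autofluorescence or stray secondary binding.

Go ahead with the slides you have. Acquire stained and control sections with identical laser power, gain and exposure. Check the overlap with the rod marker in single optical planes, so that neighbouring cones are not projected onto rods, and confirm the pattern in several larvae. Present each channel, the merge and the control with the same display range. Give the genotype and the antibody validation in the legend. You have no reason to change dyes or add a bleach.

Should you later stain the carriers, look at an unstained boiled section first, because labs disagree about how well YFP survives.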